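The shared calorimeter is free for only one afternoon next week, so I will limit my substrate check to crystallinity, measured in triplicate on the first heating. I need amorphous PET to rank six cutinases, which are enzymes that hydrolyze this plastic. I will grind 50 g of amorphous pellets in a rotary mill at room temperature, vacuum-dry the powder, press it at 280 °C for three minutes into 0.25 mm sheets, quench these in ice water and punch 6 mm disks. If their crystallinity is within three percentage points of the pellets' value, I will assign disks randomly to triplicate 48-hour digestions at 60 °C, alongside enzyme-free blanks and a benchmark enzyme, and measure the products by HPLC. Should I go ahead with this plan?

Milling at room temperature can heat and deform PET enough to crystallize some of it, and crystalline regions resist cutinases, which could hide real differences between enzymes. But the powder is not what we digest. PET melts at about 250 to 260 °C, so three minutes at 280 °C should erase the order introduced by milling or drying. What matters is the cooling. With a half-thickness of 0.125 mm and a thermal diffusivity near 0.1 square millimetres per second, the sheet's internal cooling time is a fraction of a second, while crystallization takes tens of seconds even at its fastest. The first heating scan, with cold crystallization subtracted from melting, then checks the material we actually use.

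Chain scission in the press is something that scan would largely miss. Water hydrolyzes molten PET, and shorter chains might digest more easily or leach products that resemble enzyme activity. However, vacuum drying removes most of that water, and the melt time is short. Any modest shortening is shared among randomly assigned disks, while anything that leaches out unaided will appear in the enzyme-free blanks.

The disks could also change during digestion. Water lowers the glass transition from around 75 °C toward our incubation temperature, so some structural relaxation is plausible. Crystallization remains very slow that close to the transition, though, and every enzyme faces the same material with the same history. The benchmark will show whether the disks are digestible.

Finally, a cutinase that unfolds at 60 °C could give the same low yield as one that is stable but slow. That would matter if we wanted catalytic constants, but for ranking breakdown over 48 hours at this temperature, survival is a legitimate part of performance. HPLC measures that outcome directly by separating the soluble products.

None of these concerns justifies more calorimeter time or a different preparation, and we can be quite confident in the comparison. We should go ahead as planned.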